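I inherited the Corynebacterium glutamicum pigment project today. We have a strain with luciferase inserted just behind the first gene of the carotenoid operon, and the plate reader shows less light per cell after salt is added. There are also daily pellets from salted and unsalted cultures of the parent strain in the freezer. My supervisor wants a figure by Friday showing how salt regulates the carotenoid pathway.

The luciferase reports on one position in that operon. Transcripts farther along could be steady or even rising if they have an extra promoter or decay more slowly. More plates would only sharpen my estimate for the same position. There is little evidence on how common such splits are, but the pellets can settle this case.

I'll list each gene's job, then request RNA-seq with separate counts for every gene, across days and replicate cultures. Part of each pellet goes to carotenoid per cell, and the growth records will indicate stress. Pigment may trail the RNA, so I'll compare later days too.

For each gene and day, I need log2(salted/unsalted) from normalized counts, with an interval. A summed operon count could bury opposing changes. To test agreement, I'll model log expression by gene, salt and day with all interactions, treating culture and RNA sample as random effects. The terms containing both gene and salt are the ones to watch.

If everything tracks the reporter, I can use it for salt experiments. Until then, Friday's figure is labeled as reporter activity at the first gene.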